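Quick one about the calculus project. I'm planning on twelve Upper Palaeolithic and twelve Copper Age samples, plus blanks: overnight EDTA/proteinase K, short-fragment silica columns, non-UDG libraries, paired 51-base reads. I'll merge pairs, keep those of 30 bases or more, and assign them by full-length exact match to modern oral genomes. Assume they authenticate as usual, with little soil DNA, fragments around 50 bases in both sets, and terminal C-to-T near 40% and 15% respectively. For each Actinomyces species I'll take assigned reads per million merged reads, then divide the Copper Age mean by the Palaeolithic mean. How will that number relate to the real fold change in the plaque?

A full-length exact match rejects any read with even one deaminated base, and non-UDG libraries keep that damage at both ends. Rejected reads still count in your merged-read denominator, so the more damaged set will appear to contain less Actinomyces.

For a rough estimate, about a third of the bases in these GC-rich genomes are C, and damage summed inward from each end might be three times the terminal rate. That gives around 0.8 damage mismatches per Palaeolithic read and 0.3 per Copper Age read, leaving about 45% and 75% free of damage. Similar fragment lengths won't cancel that difference.

Your ratio will therefore overstate the real Copper Age to Palaeolithic fold change by roughly 1.5 to 2 times, depending on the damage profiles. An unchanged species would seem to increase, and a real decline could disappear.

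Use a damage-tolerant aligner, or allow C-to-T and G-to-A mismatches when assigning reads. Then check that the ratio holds when you mask several terminal bases in both sets.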